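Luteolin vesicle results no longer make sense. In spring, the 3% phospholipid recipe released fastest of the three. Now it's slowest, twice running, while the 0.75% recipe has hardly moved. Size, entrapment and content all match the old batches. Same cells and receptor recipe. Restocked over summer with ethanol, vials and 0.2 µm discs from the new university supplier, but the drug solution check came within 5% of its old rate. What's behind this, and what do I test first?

I'd suspect the new discs first. Membranes labelled 0.2 µm can differ in material and pore structure, and two can pass free luteolin equally fast yet rank vesicles differently, so your solution check doesn't clear them. The possibilities, likeliest first, are:

1. Vesicles are sticking to or blocking the new discs, mimicking slow release. That would affect the 3% recipe most and could spare the 0.75% and the solution. Be especially suspicious of nylon. A low-binding material such as regenerated cellulose or PTFE may help, though hydrophobic PTFE needs a receptor that wets it.
2. The old discs let vesicles through and the new ones hold them back. Your spring results would then have counted encapsulated luteolin as released, and the new order could be the true one, since more lipid usually retains a lipophilic drug better. The fix is a membrane that reliably excludes vesicles.
3. The new ethanol is a different grade or denatured. This is less likely with size and entrapment unchanged, so just compare labels and return to the old grade if they differ.

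Start by comparing the disc materials on the packets or order records. Then run one 3% batch on old and new discs side by side, three cells each, with identical soaking and dosing. If you have no old discs, borrow some or request a sample. Getting the spring rate back only on the old type confirms the membrane is responsible.

Afterwards, cut up each disc, sonicate it in ethanol for 15 minutes and assay the luteolin. Reject a membrane that combines slower release, a longer lag and more retained drug.

Faster isn't necessarily truer, so check the receptor fluid by DLS against a receptor blank, or use a phospholipid assay, which is safer if your receptor could dissolve vesicles. Much more lipid under the old discs points to vesicle passage. To test blocking, expose new discs to blank 3% vesicles for a few hours, rinse gently and repeat the solution check. A slower rate suggests fouling. If both disc types behave alike, make a batch with the original ethanol grade.

For a ranking you can report, I'd rerun all three recipes and the solution on each candidate membrane, about six cells each, including 12 to 14 kDa regenerated cellulose dialysis membrane if vesicles are crossing. Choose for short lags and low retention throughout, since a big gap between solution and vesicles can come from the membrane itself. Keep the spring and current data separate meanwhile.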